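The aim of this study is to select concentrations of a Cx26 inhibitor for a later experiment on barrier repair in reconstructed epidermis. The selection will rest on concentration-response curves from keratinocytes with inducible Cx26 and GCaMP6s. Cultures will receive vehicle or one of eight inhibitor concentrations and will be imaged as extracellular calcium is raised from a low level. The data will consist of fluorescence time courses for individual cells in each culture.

We will fix the preincubation calcium first, since it largely determines the range available for curve fitting. Keratinocytes respond with a spike within 20 seconds and then a wave, peaking at 2–3 minutes, that carries most of the integral. Choosing the lowest calcium to maximize opening could eliminate this wave and leave too little signal to resolve doses. Our default will be 60 µM, because 20 µM can be too low. The threshold may vary by line, and the proposed intracellular amplification is unconfirmed. We will therefore pilot 20, 40, 60 and 100 µM, selecting the level that preserves the wave and best discriminates blocked from unblocked cultures.

Expression will be induced for about 24 hours to limit death from leaky channels. Confluent cultures, each used once, will equilibrate for 15 minutes at room temperature. Imaging at one frame per second will cover a 20-second baseline and ten minutes at 2 mM calcium, followed by about 0.4 µM ionomycin. Sessions will include uninduced cells, 100 µM flufenamic acid and, where possible, a selective blocker.

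A session will qualify only if vehicle traces contain both phases and ionomycin clearly exceeds them, indicating an unsaturated indicator. An absent wave in vehicle cultures will prompt checks of the starting calcium and of the final calcium, which must exceed roughly 0.5 mM.

For each culture, we will compute R(t) = mean(F − F0) / peak ionomycin ΔF, where F0 is baseline fluorescence, ΔF is F − F0, and the mean is across cells. The outcome will be the integral of R from calcium addition until immediately before ionomycin, expressed relative to vehicle and fitted against inhibitor concentration.

Doses for the epidermis experiment will be drawn from this curve, without assuming that halving the area halves channel activity. Any dose producing traces below baseline will be assessed by dye uptake, because its integral no longer measures calcium load.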